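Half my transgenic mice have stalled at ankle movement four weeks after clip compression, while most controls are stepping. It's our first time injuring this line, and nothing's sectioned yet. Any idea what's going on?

My best bet is uneven injury severity, since a split within one genotype often comes from clip placement or closing force. A real genotype effect is next, especially if both groups were injured in mixed order. Background strain, sex or transgene dose could also divide the line, and bladder infection, sores or contractures can hold individual mice back.

The quickest check is to plot each mouse's scores from day 1 against surgery date, surgeon, clip, litter, sex and weight. Clustering by session or clip suggests technique, while clustering by litter suggests genetics. A setback with weight loss suggests illness, so examine bladders, skin and joint movement now, and involve your vet if needed.

Get a final blinded score. If your line alters dopamine signalling, consider rescoring both genotypes 15 minutes after the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) or vehicle, since temporary stepping would suggest that surviving circuits lack drive. Then perfuse everyone at the same time point, saving tissue to confirm genotype. Stain serial cross sections with eriochrome cyanine and plot score against spared white matter at the epicentre. If transgenics score worse at equal sparing, suspect the genotype. Less sparing could mean either harder compression or greater secondary damage, which a small cohort collected at 24 hours would help separate.

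Next time, use littermates in randomized, blinded order, include transgenic shams, and time the compression exactly. Check clip force beforehand, because springs weaken with use. If the split persists, switch to an impactor that records force and displacement.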